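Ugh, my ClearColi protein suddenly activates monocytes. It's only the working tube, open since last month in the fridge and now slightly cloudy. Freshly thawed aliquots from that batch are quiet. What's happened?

Something has almost certainly grown in that tube. Some bacteria grow happily in the fridge, and their LPS and lipoproteins will activate monocytes however clean the protein started out. Your quiet frozen aliquots show that the batch itself is fine.

Aggregation is the runner-up, since it can also cause cloudiness and activation. If you want to know, look at a drop under phase contrast and streak some on LB agar at room temperature for two or three days, because fridge organisms may grow poorly at 37 °C. Amorphous material without growth favours aggregation.

Either way, bin the tube, as filtering won't remove soluble bacterial products. Replace any buffer used to dilute it, and repeat important experiments that used it, including those from before it looked cloudy. From now on, keep sterile single-use aliquots at −80 °C and discard thawed leftovers within a few days.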